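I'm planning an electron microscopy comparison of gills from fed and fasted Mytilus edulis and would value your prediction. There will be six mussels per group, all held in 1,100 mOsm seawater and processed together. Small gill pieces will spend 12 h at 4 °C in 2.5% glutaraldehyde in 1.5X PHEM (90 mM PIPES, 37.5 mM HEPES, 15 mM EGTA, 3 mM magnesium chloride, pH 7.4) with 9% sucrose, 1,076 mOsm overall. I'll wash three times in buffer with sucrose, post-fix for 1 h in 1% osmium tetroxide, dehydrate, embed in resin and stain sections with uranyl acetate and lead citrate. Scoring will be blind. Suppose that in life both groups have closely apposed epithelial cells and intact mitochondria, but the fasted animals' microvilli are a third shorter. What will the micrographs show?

Let's follow the tissue through. PIPES and HEPES buffer gently, while magnesium supports membranes. EGTA removes calcium, which could loosen cell contacts, but it would have to act before fixation. In thin gill filaments, glutaraldehyde arrives alongside it and crosslinks quickly, so widespread separation is unlikely. Chilling can destabilise microtubules, but microvilli have actin cores.

Next we ask whether sucrose draws water out. It supplies roughly 300 mOsm, replacing osmotic support that seawater salts provided, and the total is close to 1,100. Because glutaraldehyde permeates cells, the effective tonicity is somewhat lower, making sucrose-driven shrinkage unlikely. Mild swelling is possible, but fixation should limit it, and the sucrose washes maintain support until osmium stabilises the membranes.

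Dehydration and resin cause some shrinkage, while uranyl and lead add contrast to already embedded structures. To erase the difference, we would need fed microvilli to shrink by an extra third, which is implausible with shared processing.

We should therefore see closely apposed cells and intact mitochondria in both groups, with microvilli about a third shorter in the fasted mussels. Absolute lengths may be slightly reduced, and we should measure complete longitudinal profiles from the same gill cell type.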